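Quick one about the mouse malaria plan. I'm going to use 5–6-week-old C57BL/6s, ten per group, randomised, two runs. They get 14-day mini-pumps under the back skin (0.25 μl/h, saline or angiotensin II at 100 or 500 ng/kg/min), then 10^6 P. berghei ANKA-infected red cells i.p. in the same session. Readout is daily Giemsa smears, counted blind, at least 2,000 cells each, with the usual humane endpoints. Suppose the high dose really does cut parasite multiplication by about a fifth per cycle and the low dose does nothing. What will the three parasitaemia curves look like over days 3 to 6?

Daily smears track multiplication best when parasites circulate, have enough host cells and cycle at a known rate. Early P. berghei ANKA infection in C57BL/6 mice largely meets these conditions, with a cycle of about 24 hours. Its schizonts sequester, but that should affect all groups similarly when smears are taken at the same hour. Its preference for reticulocytes, together with host responses, tends to slow growth by days 5 to 6, which may narrow group differences without erasing them.

Surgical stress or inflammation could alter early growth. However, the saline group receives the same operation and pump, so a misleading result would require surgery to interact with the high dose on a scale approaching 20% per cycle. That is unlikely after a brief subcutaneous implantation. An unprimed pump also takes some hours to reach full delivery, but this costs at most about one cycle of effect.

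The saline and low-dose curves should therefore overlap, rising from roughly 1–3% on day 3 to roughly 10–20% on day 6. The high-dose curve should also rise, but below them. Compounding 0.8 per cycle gives about 0.51, 0.41, 0.33 and 0.26 of control on days 3, 4, 5 and 6, with observed fractions probably somewhat higher as control growth slows. In practice, that means about half of control initially and a third to a half later, or a delay of around a day, which 2,000-cell counts should resolve. Cerebral malaria endpoints may begin removing mice around day 6.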